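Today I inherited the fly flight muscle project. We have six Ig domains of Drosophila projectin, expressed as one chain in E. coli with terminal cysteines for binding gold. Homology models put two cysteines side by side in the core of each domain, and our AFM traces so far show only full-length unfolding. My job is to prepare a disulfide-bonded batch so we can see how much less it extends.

What matters is where those cysteines sit. The fold probably keeps oxidant out, so even close neighbors could remain mostly reduced after days in peroxide. I need copper as a catalyst.

I'll clear the affinity eluate of reductant and of EDTA, which would bind the metal, then incubate overnight with 1 mM CuCl₂ and 0.3% hydrogen peroxide. One aliquot goes at 4 °C and another at room temperature, in case these domains need warmth.

The terminal cysteines will oxidize too. To recover them, I'll give the protein 20 mM TCEP for 30–60 minutes on ice, which well-buried bonds survive. Size exclusion into 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA finishes the preparation.

Each enclosed residue should remove about 0.4 nm of contour length. After converting that to extension at my pulling force, I'll score short steps as a share of all unfolding steps, alongside untreated protein. These conditions come from a few titin constructs, so projectin needs that check, plus intact mass and aggregation checks for damage.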